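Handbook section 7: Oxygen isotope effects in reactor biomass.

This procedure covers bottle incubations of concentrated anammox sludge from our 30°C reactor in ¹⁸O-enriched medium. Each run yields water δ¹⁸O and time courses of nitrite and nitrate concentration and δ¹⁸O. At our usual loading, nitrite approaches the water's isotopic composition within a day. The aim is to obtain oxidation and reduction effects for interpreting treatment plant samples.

1. Split each harvest across triplicate bottles of unlabelled, +30, +60 and +110‰ water. Intermediate levels make trends recognisable.

2. Include exchange in the nitrite isotope balance as k(δwater + 12‰ − δnitrite). Make k the measured abiotic rate plus a fitted biological rate, because cells accelerate exchange.

3. Describe new nitrate as ⅔δnitrite + ⅓δwater − E. The term E = ⅔εoxidation + ⅓εwater combines oxidation and water incorporation, which are hard to separate.

4. **Fit one bottle at a time and plot all parameters, E included, against δwater. Pool only when none trends.** True effects cannot depend on the label, but fitted ones can absorb exchange errors that it magnifies. Immediate pooling buries this bias.

5. If values drift, refit at several shared, fixed values of k to see whether the rate explains it. Report whatever persists as model uncertainty.

6. Permit both signs and compare posteriors with priors, so assumptions are not mistaken for findings.

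7. For plant samples, prefer near-natural estimates, but test the whole range because these too may be biased. Reassess k for the plant's cell density.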